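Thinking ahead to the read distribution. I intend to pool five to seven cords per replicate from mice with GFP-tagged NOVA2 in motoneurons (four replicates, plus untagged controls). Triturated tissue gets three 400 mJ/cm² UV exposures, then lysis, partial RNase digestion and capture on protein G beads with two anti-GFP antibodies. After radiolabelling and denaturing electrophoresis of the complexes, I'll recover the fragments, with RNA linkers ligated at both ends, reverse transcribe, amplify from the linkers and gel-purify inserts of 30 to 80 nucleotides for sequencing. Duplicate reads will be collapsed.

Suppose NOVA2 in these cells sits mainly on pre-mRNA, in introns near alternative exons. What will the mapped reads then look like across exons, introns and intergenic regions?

Let's start with what this method needs. CLIP was developed on NOVA in mouse brain, and it relies on UV reaching the cells, protein contacting crosslinkable bases, and lysis releasing nuclear complexes. We have closely related tissue and the same protein family, binding the same YCAY clusters. Cord contains light-scattering myelin, but trituration and repeated exposure address that. Any remaining shielding should reduce yield without favouring cytoplasmic over nuclear RNA.

Where we do differ is abundance, because motoneurons are a small minority of cord cells. Could mature RNA from everything else swamp our signal? It would have to survive capture and denaturing electrophoresis in amounts rivalling the crosslinked RNA. RNA picked up after lysis is not covalently attached and should mostly be removed, while pooling supports the yield and untagged cords show us what remains. Collapsing duplicates may flatten the strongest peaks, but is unlikely to reverse the overall distribution.

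We might also worry that introns are too short-lived to recover. However, UV captures occupancy at that moment, so if most NOVA2 is on introns, most crosslinks should be too. We have no poly(A) selection, and RNase reduces long pre-mRNAs and mature messages to similar fragments. Requiring both linkers loses cDNAs that stop at the crosslink, but that loss affects both classes.

So we should expect a clear majority of unique mapped reads to be intronic, with YCAY-rich clusters near alternative exons and further reads scattered along long introns. Exons should contribute a minority, much of it in 3′ UTRs, and intergenic regions only a small remainder, partly from unannotated transcripts or extended 3′ ends. Individual exonic peaks can still be tall, because the intronic total is spread over far more sequence. Untagged controls should yield far fewer unique reads, with little YCAY enrichment.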